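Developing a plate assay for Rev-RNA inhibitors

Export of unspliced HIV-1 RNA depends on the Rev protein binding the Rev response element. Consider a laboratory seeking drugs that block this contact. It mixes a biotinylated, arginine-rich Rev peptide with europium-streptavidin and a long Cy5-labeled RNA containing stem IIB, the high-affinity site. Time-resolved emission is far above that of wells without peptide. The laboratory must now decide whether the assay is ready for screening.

The detail that deserves attention is a highly basic peptide mounted on a protein with four biotin sites. In the related Tat-TAR system, this arrangement can yield intense signal that persists without the RNA binding site and resists competitors. Clustering is a plausible but unproven explanation. Extra RNA length can add further nonspecific signal, and a no-peptide blank reveals neither problem.

Readiness is therefore judged by how much signal can be removed. Calculate R as emission at 665 nm divided by emission at 615 nm. Replace the RNA with a labeled mutant disrupted in the stem IIB internal loop, and separately replace the peptide with a tagged, arginine-substituted version. Each change should drive R toward background. Next, confirm that unlabeled wild-type partners compete and unlabeled mutants do not.

Failure calls for a different tag or shorter RNA. A sensible candidate combines FLAG-Rev peptide, europium anti-FLAG and a short Cy5 stem IIB hairpin, even if it is dimmer. Experience with Tat-TAR may not transfer to Rev, so any format that passes, including streptavidin, is acceptable.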